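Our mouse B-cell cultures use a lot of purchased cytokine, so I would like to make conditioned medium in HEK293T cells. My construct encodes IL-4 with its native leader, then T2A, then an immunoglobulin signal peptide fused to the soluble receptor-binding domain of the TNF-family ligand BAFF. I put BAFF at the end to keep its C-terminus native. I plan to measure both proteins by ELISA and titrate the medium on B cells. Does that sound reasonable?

Yes, go ahead with that design. A cytokine followed by 2A and a TNF-family ligand is a concern when the ligand is the full-length type II membrane form. Surface display can then collapse despite healthy secretion, and the ligand should go first by default. Your BAFF has no cytosolic tail or signal anchor, and it carries its own signal peptide. You are making two secreted proteins, with no membrane display to lose, so preserving its C-terminus is a sensible reason to leave it last.

Check that IL-4 lacks a stop codon, that the frame runs through T2A, and that BAFF ends with one. Collect the medium at around 48 hours, clear it of cells, and run both ELISAs as planned.

Titrate it on B cells beside your purchased cytokines, with medium from mock-transfected cells as the negative control. IL-4 will carry the T2A remnant, so confirm its activity with a readout such as CD23 induction. If the medium is weaker than the ELISA values predict, check product sizes on an immunoblot.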